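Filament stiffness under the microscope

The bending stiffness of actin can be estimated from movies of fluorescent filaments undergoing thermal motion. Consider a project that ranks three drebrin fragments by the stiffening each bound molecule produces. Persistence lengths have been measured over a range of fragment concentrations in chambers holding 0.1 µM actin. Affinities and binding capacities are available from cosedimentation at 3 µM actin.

The ranking requires occupancy measured under chamber conditions. Binding constants from concentrated actin can misstate coverage for one fragment while serving well for another, creating a false difference that depletion arithmetic cannot remove. Sediment all three with 0.1 µM actin, reproducing the imaging label, stabilizer, solution, temperature and dose range. Thirty times the volume preserves the amount of actin. Then graph persistence length against the measured molar ratio of bound fragment to actin. How often extrapolation fails is unknown, so rely on it only where it agrees with such measurements.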